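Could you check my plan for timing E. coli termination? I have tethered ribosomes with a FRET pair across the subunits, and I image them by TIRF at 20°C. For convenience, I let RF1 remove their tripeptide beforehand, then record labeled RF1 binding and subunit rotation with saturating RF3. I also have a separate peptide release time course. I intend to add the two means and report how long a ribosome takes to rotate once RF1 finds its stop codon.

That sum will give a few seconds, but you should expect about 30 s. A ribosome terminating for the first time behaves as though it must pass a slow activation step before rotating. Yours finished that step before imaging began. Peptide release, at about 0.5 s, cannot stand in for it, and RF3 does not speed it up.

Start with the tripeptide still on its tRNA, and deliver RF1 while recording. Film for six minutes at 10 frames per second, aiming for dye lifetimes near 300 s. Leave out ribosome recycling factor so RF1 can return, and analyze first and later bindings separately.

Titrate RF3 from zero and fit the mean wait:

τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3])

Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with RF3. Fix k3 by timing rotation from productive binding of labeled RF3, and drop 1/ka for later bindings.

Hold the temperature steady, because activation takes under a second at 30°C.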